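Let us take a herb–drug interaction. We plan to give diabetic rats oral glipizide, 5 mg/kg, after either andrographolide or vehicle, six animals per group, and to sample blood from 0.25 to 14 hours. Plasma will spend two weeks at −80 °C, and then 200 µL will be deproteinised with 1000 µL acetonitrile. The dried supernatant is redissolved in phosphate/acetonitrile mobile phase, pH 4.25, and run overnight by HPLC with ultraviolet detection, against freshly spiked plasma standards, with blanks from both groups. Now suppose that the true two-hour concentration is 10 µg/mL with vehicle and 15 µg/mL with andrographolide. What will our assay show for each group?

We notice that the standards are freshly spiked, whereas the study samples spend two weeks frozen. Any glipizide lost in storage would therefore go uncorrected, and our results would read low. How much loss is plausible? Glipizide is a sulfonylurea that can be hydrolysed, but appreciable breakdown generally takes strong acid or base, heat or prolonged exposure. At −80 °C, chemical and enzymatic reactions are all but stopped, and one thaw with brief bench handling gives them little time. Acetonitrile then removes the plasma enzymes, and a night at pH 4.25 is mild treatment that the extracted standards also undergo.

We can also ask what a small loss would do. Both groups are handled alike, and we have no reason to expect andrographolide to accelerate breakdown in frozen plasma. Even an illustrative 5% loss would give 9.5 and 14.25 µg/mL, leaving the ratio at 1.5. Stability will not change our answer.

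The plasma standards account for extraction recovery, the blanks from both groups reveal any overlapping peaks, and these concentrations are easily measured by ultraviolet detection. We should therefore read about 10 µg/mL with vehicle and about 15 µg/mL with andrographolide, with analytical error of roughly 5–10% and additional scatter among individual rats. Our assay will show a two-hour concentration about 50% higher with the herbal compound.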